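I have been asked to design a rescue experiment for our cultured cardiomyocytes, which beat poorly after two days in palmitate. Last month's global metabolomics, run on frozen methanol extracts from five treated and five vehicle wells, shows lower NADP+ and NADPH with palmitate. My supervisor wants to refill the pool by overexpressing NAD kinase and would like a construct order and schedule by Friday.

The whole rescue assumes that the pool fell, and I don't know that yet. Both cofactors can degrade in ordinary extracts. If palmitate changed those losses or the ion suppression, even the sign could be wrong, and every replicate would share the error.

Today I'll look at nicotinamide riboside, pentose phosphates and products of NADP-dependent reactions. A conflict would warn me, but agreement won't spare me the remeasurement.

I'll plate five new wells per condition, plus spares for protein and spikes. Straight after aspirating, I'll add cold acetonitrile:methanol:water (40:40:20) with 0.1 M formic acid to stop enzymes. After three minutes on ice, I'll add 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH. Then I'll spin cold and run targeted LC-MS that day against fresh curves for each form.

Separate spikes of each cofactor will reveal conversion and recovery, which must differ between conditions by far less than the effect. I'll order the construct only if the summed moles per milligram of protein really drop.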